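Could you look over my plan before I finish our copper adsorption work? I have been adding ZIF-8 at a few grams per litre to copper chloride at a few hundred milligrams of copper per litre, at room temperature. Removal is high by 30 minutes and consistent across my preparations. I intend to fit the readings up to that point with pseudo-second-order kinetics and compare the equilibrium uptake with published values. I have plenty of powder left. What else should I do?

The most valuable thing you can do is run for longer. Your fit assumes that uptake only increases, but ZIF-8 can bind copper quickly and then let some go, probably because binding is weak and the framework collapses. In conditions like yours, equilibrium uptake could be around 20–25% below the 30-minute figure. Ample sorbent and consistent preparations offer no protection. The evidence from different groups is mixed, so use this plan to find out whether it happens in your hands.

1. Set up triplicates at your present dose, with a separate tube for each time. Save some unused powder for diffraction.
2. Stop tubes at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, and at 6 and 24 hours. Remove the solid straight away so that the contact times are accurate.
3. Graph dissolved copper before fitting anything. If it bottoms out and then increases by more than the replicate spread, copper is being released.
4. Work out q = (C₀ − Cₜ)V/m from the starting and sampled concentrations, solution volume and initial powder mass.
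5. Take equilibrium from the late stretch where several consecutive values match within error, extending the run if they still drift. This choice matters most. Describe any earlier maximum as transient uptake.
6. If uptake decreases, set the pseudo-second-order parameters aside, since that model can only rise. A bend in t/q against t is a warning, but a straight line over the first half hour says nothing about later release.
7. Compare diffraction patterns of used and unused powder. Weigh and digest the recovered solid, and check that solid and liquid together account for the copper and zinc. If a new phase has formed, your plateau describes that product.

When you turn to the literature, compare only values with contact times and copper-to-sorbent ratios close to yours.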